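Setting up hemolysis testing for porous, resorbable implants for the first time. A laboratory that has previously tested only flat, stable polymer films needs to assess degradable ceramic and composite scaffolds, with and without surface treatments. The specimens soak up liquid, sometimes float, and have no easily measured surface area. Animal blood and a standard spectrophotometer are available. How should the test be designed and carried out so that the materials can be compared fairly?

I would adapt ASTM F756, dosing by mass instead of area, adding a 24-hour reading and testing both direct contact and extracts. Cut specimens to matching dimensions, record dry mass and porosity, and start at 0.1 g/mL, the ISO 10993-12 ratio for low-density porous materials. Prewet in sterile calcium- and magnesium-free PBS under gentle vacuum, adding the full test volume on top of what they absorb. Hold floaters under with polypropylene mesh, included in the controls too.

Pool citrated blood from three rabbits and dilute to 10 mg/mL hemoglobin. Add 1 mL per 7 mL of PBS or extract (72 hours at 37 °C), and incubate for three hours at 37 °C, inverting every 30 minutes. Leave a second direct contact set for 24 hours, because degradable ceramics keep altering the medium and can look alike early yet differ widely later. Centrifuge at 750 g for 15 minutes, mix the supernatant 1:1 with Drabkin's reagent and read at 540 nm.

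Run triplicates alongside PBS blanks, polyethylene negatives and water positives for each time, with treated and untreated scaffolds on the same blood. Report blank-corrected release as a percentage of total hemoglobin: in the short test, under 2% is nonhemolytic and over 5% is hemolytic. Compare materials at 24 hours, though closed tubes probably exaggerate the damage expected in vivo.

Also incubate each scaffold without blood to catch turbidity, and with dilute lysate to catch hemoglobin adsorption, which can make a damaging material look safe. If recovery is poor, rely more on the extracts. Record pH throughout, and if it shifts, test a neutralized extract too. Repeat on predegraded specimens, since surface treatments may only delay damage.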